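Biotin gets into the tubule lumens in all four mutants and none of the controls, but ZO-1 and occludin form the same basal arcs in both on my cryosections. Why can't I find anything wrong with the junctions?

Most likely the junctions are faulty in a way your sections can't show. They form a mesh parallel to the tubule wall, so when cut edge-on, intact and fragmented networks can give the same basal arcs. With four mutants leaking and clean controls, I'd trust the biotin.

I'd consider these causes, in order:

- The network may be fragmented. Tease out fresh mutant and control tubules, fix for 5 hours at 4°C in 1% PFA with 2 mM calcium chloride, permeabilise and stain them whole for ZO-1. Project confocal stacks of the near wall only and look for broken cell outlines. Controls must show a connected network.
- A claudin may be reduced or misplaced. Stain for claudin-11 first, since it is essential to this barrier, and compare basal intensity at identical, unsaturated settings.
- The defect may be focal or stage specific. Biotin can spread along the lumen from a distant entry point, so examine serial sections and compare matched stages, especially VIII to IX, when spermatocytes cross the barrier.
- The supporting structures may be disturbed. Phalloidin and espin show the basal ectoplasmic specialisations, and connexin 43 is a useful addition.

While waiting for fresh tubules, stain spare sections with claudin-11, phalloidin and streptavidin together, then compare leaking, sealed and control tubules blind at 63x. Avoid methanol, which spoils phalloidin staining.

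Even whole mounts may miss mild defects, and light microscopy doesn't resolve the sealing strands. If everything looks normal, reserve a testis from your next mutant and control for glutaraldehyde fixation and electron microscopy with lanthanum, which shows where tracer crosses. Meanwhile, report a leaky barrier with ZO-1 and occludin still near the basement membrane, without calling their organisation preserved.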